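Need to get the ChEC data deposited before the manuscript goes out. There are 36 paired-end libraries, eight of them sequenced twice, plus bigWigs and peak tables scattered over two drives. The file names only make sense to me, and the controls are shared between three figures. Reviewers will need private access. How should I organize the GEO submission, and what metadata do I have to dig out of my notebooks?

Make one GEO Series with 36 samples, one per library. Resequenced libraries get extra FASTQ pairs under the same sample, and shared controls appear once.

1. Build a master sheet linking each library to its current paths, new name, runs, control and figures. Use names like Factor_condition_rep1_run1_R1.fastq.gz.

2. Copy everything into one folder, rename the copies by script, and compare MD5 checksums with the originals. Expect 88 FASTQs if each run produced one pair.

3. From your notebooks, recover strain, genotype, tag, medium, temperature, harvest density, treatments, replicate number, permeabilization conditions, calcium concentration, digestion time, DNA extraction, size selection and library preparation. Your sequencing facility can supply instrument models and read lengths.

4. From your scripts, recover the genome build, software versions, filtering, normalization (including any spike-in) and peak-calling settings. Define the peak table columns.

5. Fill in GEO's current sequencing spreadsheet, listing each run's mates in the paired-end section and naming controls in the sample descriptions. Attach individual bigWigs to samples and merged results to the Series.

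6. Transfer the files by FTP, submit the spreadsheet, and choose a release date comfortably beyond review. You can change it later.

7. Once the accession arrives, generate a reviewer token and include both in the manuscript.

Allow a couple of weeks for processing. Citing the accession in a preprint can trigger public release.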